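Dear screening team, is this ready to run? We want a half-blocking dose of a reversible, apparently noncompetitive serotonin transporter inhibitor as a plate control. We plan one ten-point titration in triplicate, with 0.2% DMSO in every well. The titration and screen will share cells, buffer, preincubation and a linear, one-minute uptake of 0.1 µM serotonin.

Solvent effects are the usual concern, but DMSO is equal throughout, so it cannot masquerade as a dose response. A subtler issue is the reuse of a single potency for a protein that changes shape as it works. More substrate can enrich the shape an inhibitor favours. In this transporter, serotonin builds up the inward-facing state, and an apparently noncompetitive compound can become about threefold stronger.

That requires substrate to differ between calibration and use. Yours is 0.1 µM in both, under one protocol, so the compound meets the same mixture of states. Run the titration as written, fit the IC50, and put that concentration in your control wells.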